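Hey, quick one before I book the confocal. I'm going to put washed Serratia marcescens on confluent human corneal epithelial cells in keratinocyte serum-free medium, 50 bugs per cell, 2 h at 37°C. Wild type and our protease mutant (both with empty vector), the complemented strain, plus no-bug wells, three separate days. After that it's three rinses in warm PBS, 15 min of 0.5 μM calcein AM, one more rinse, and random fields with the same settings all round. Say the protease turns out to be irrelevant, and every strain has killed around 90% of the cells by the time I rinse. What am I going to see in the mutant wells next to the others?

Let's follow the dye. Calcein AM crosses the membrane, esterases convert it to fluorescent calcein, and an intact membrane holds it inside. A cell that Serratia has killed and permeabilised can't retain it, so we get a dark cell if it stays attached and a dark gap if it rinses away.

Could loading or retention make the mutant look different despite equal killing? To give us a convincingly spared monolayer, a large share of the dead cells would have to hold dye. We're adding it after the killing and rinsing afterwards, so that is very unlikely. Injured survivors may be dimmer, but if the protease is irrelevant, that applies across strains. Leftover bacteria won't fill in the signal either, since Gram-negative cells generally load poorly with calcein AM and any specks would be far smaller than an epithelial cell.

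Then we have the rinses. A protease could loosen attachment without affecting killing, leaving more corpses stuck down in the mutant wells. We might notice that in transmitted light, but attached corpses and bare surface both look dark in the green channel. Rinsing could also remove some survivors, though with only about 10% alive, we'd just be moving between sparse and slightly sparser.

So we should see mostly dark fields in the mutant wells, with scattered green survivors at roughly a tenth of the no-bug count or a little below, some perhaps rounded or blebbed. Wild type and the complemented strain should look much the same, while the no-bug wells show a bright, continuous sheet. We'd read that as the protease not being required for killing at this dose and time. Go ahead and book the confocal.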